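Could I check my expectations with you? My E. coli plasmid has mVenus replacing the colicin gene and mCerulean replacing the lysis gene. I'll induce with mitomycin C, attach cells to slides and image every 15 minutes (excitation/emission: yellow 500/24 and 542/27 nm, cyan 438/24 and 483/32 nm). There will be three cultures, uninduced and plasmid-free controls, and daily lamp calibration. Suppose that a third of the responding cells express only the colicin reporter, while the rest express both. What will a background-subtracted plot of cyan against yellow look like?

The signal begins as SOS-induced transcript. Some transcripts stop before the lysis position, and translation of those that continue is restrained by CsrA, so a cell can make mVenus with little mCerulean. The proteins then mature and remain inside, because the lysis gene has been replaced. Unequal maturation could briefly put a double expresser near one axis, but that should pass within a few frames. As separate cytoplasmic proteins, they should exchange negligible energy by FRET.

The emitted light could next enter the wrong channel, lifting yellow-only cells onto a diagonal and making them appear to express both. For that, mVenus must be excited at 426–450 nm and detected at 467–499 nm. It absorbs weakly in the first band and emits very little below 500 nm, so the two small factors multiply. Conversely, mCerulean emits into the yellow window but is barely excited at 488–512 nm. Leakage is probably below roughly one percent, and it would have to approach the true cyan signal to merge the groups. That is unlikely with these filters.

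At the last step, subtraction removes camera offset and average autofluorescence, leaving cell-to-cell variation behind. This scatters cyan-negative cells around zero, including some negative values that a logarithmic axis would discard. The variation should be small beside a well-induced signal from a plasmid.

With yellow on the horizontal axis, expect nonresponders clustered at the origin and two arms of responding cells. About a third of the responders will lie along the yellow axis with cyan near zero. The other two thirds will form a rising, positively correlated cloud, whose slope reflects brightness and exposure as well as expression. Few if any cells should be cyan only, and the arms will merge near the origin and separate as the signals build.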